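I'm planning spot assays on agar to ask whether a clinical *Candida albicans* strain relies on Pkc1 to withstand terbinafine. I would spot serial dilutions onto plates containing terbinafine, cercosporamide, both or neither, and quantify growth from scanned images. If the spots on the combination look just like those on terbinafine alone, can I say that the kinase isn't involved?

No. Add staurosporine before drawing that conclusion. In liquid YPD, one clinical isolate is sensitized to fluconazole and fenpropimorph by either inhibitor, but to terbinafine only by staurosporine. Laboratory strains also lose terbinafine tolerance when *PKC1* is deleted and regain it when the gene returns. Cercosporamide's better selectivity therefore doesn't make its negative trustworthy, and showing that it works with another antifungal wouldn't fix that.

The disagreement isn't established for agar or other isolates, so compare the inhibitors in your own format. A six-well plate will hold agar with vehicle, cercosporamide or staurosporine, each with and without terbinafine. Pick concentrations at which single compounds allow most growth. At a matched cell dilution, divide each terbinafine spot's signal by its counterpart without terbinafine, then compare against vehicle.

For a liquid reference, use 37.5 ng/mL staurosporine and 2 µg/mL terbinafine in YPD, reading OD600 after 48 hours at 30°C.

Staurosporine has plenty of other kinase targets, so a positive falls short of proof. Should just one inhibitor sensitize your spots, make a *PKC1* knockout and a restored strain next.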